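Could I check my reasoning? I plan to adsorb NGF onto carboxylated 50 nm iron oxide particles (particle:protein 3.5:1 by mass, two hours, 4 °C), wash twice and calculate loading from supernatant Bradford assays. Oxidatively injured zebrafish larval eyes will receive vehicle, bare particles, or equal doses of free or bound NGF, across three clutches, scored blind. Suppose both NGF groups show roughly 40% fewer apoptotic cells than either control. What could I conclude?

Adsorption could unfold NGF or bury its receptor-binding surface. However, NGF is a basic protein that should bind carboxylated particles readily under these mild conditions, and extensive inactivation would make the bound group resemble the controls. Instead, it matches free NGF, while bare particles give no protection. Partial inactivation could be hidden if both doses saturate the response, but that limits only claims about potency.

The bound dose is also estimated by difference. Protein lost in the washes would inflate it unless those fractions are assayed, and residual particles can add absorbance, which a particle-only supernatant blank corrects. Such errors would shift the nominal dose without creating protection. After two washes, leftover unbound NGF is unlikely to explain the full effect, although bound NGF may be released inside the eye.

The supported conclusion is that the particle preparation retains NGF's protective activity, reducing apoptosis by roughly 40%, comparable to free NGF at this dose and time point. It does not show that NGF acts while still attached, or that the particles improve potency or duration, which would require release measurements, a dose series and later time points.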